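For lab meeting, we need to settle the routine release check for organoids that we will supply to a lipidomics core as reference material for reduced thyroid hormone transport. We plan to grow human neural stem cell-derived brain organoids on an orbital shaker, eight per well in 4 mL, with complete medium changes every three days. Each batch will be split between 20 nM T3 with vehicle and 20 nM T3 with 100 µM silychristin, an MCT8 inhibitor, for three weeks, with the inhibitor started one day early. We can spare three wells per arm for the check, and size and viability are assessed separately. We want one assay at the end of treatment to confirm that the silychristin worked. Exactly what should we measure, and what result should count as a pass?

The tempting check is qPCR for a T3 target such as KLF9 or HR, so we should ask whether a decrease would mean reduced transport. Silychristin inhibits MCT8 at submicromolar concentrations, and we are giving 100 µM of a flavonolignan for three weeks. That risks changing membranes, redox state and differentiation, any of which could shift those transcripts despite normal size and viability.

Could we measure hormone instead? T3 loss or T2 appearance in spent medium depends on deiodinase 3 and cell composition as well as entry. Tissue T3 also reflects efflux and breakdown, and three days between feeds could let other transporters hide a real block.

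A brief pulse of labeled T3 largely avoids these problems. Washing out silychristin could reverse inhibition, so it must stay present. It might also displace T3 from albumin, which a protein-free buffer avoids. Finally, T3 sticks to tissue, so we need to subtract binding.

We should therefore measure initial uptake of carbon-13-labeled T3 by LC-MS/MS. From each well, we give four organoids 20 nM tracer for ten minutes at 37°C in protein-free buffer, maintaining silychristin or vehicle, and treat the other four identically on ice as the binding blank. After rapid cold washes, we extract, normalize to protein and subtract the blank, giving three replicates per arm.

A batch passes if vehicle uptake is clearly above its blank, mean treated uptake is at most half of vehicle, and every treated well falls below every vehicle well. We can be fairly confident of a decrease, but less sure of that cutoff because MCT8's share of uptake here is unknown.

As precautions, we should establish once that ten minutes gives quantifiable uptake within the linear range, and tell the core that a pass certifies reduced T3 transport, while some lipid differences could be direct effects of silychristin.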